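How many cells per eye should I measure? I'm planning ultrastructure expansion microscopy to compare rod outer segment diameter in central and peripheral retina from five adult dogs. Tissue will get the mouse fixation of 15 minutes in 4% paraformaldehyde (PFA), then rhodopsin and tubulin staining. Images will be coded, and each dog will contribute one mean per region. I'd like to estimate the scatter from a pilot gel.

Best answer: People will warn you about counting cells as independent replicates, but averaging within dogs already handles that.

Look further upstream, where you are relying on a short, imported preservation step to hold the shape of something soft. If an object deforms during preparation, its measured variation includes that deformation. More sampling only estimates the distorted shape more precisely.

With this fixation, dog outer segments swell irregularly and break, probably because their internal membranes are under-stabilised. The cilia look normal, so tubulin won't alert you. Your pilot would tend to exaggerate both diameter and scatter, and a real regional difference could disappear in the noise.

Choose the cell count after changing the preparation. Fix eyecups for 3 hours in 4% PFA and a further 24 hours in 2% PFA, then cut your regional punches. Outer segments are better preserved, while expansion and ciliary protein positions show no detectable change. That improvement rests on visual assessment, so compare your rhodopsin images with unexpanded sections, confirm gel expansion of about 4.2, and calculate your sample size from this long-fixed pilot.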